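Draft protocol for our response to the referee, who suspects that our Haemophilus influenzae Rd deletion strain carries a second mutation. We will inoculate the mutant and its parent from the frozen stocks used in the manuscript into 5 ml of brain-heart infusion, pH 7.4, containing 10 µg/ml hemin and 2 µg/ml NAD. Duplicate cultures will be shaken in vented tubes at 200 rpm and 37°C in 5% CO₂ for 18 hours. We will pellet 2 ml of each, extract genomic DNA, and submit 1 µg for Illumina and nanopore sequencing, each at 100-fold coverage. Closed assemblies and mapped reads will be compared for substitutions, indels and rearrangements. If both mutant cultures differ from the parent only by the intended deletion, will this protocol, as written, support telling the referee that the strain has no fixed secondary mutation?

A fixed mutation would be in essentially every cell of the stock, so what matters is whether growth or sequencing could hide it. You start from the manuscript's own stocks, in a standard medium supplying both hemin and NAD. An overnight culture is perhaps ten generations. For a revertant starting at an assumed one in ten thousand to take over, it would need to grow more than twice as fast as its neighbours, and do so in both cultures. That is implausible here. New mutations arising overnight should likewise remain minor variants.

Is there enough DNA? The genome is about 1.83 Mb, or 2 fg, so 2 ml at a typical billion or more cells per ml holds at least 4 µg before extraction losses. Viability may be falling by 18 hours, but sequencing doesn't need live cells, and badly degraded DNA would show up as a failure to close the assembly.

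At 100-fold coverage, a fixed substitution should appear in about a hundred Illumina reads. Coverage is uneven, but even a fivefold dip leaves twenty, with nanopore reads covering the same site independently. Repeats are the more serious hiding place. However, the six ribosomal operons are each only about 5 to 6 kb, within ordinary nanopore read lengths, and the phase-variable tetranucleotide tracts are far shorter. Those tracts can vary within a culture, but a fixed change would shift the predominant length relative to the parent. Illumina covers nanopore's weakness in short homopolymers, while insertions, inversions and duplications should appear in the closed assemblies or mapped reads.

Laboratory Rd stocks can differ from the reference sequence, but you are comparing against the actual parent. A polar effect of the deletion could still influence the phenotype, but that is a different claim from the referee's second mutation.

Yes, I'm confident the protocol supports that reply, and I would run it as written. Given that result, tell the referee that closed genomes from duplicate cultures show no fixed difference from the parent other than the intended deletion.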